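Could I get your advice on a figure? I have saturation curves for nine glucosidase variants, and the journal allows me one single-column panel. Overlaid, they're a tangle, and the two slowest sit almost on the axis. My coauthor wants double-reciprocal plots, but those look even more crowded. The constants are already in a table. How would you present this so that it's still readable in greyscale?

I'd divide the panel into a three-by-three grid, one variant per plot. At about 85 mm overall, each gets roughly 25 mm, enough for points, error bars and a fit.

- Order the variants by activity, name each inside its plot, and share axis titles, keeping text at least 7 pt.
- Draw the data in black and repeat the wild-type fit in pale grey for comparison.
- Put the slowest three in the bottom row with an expanded y-axis, omitting the reference there and flagging the scale in the caption.

If the journal counts that as multiple panels, show three or four representative curves, labelled directly, and move the rest to the supplement. I'd skip double-reciprocal plots, which magnify the noisiest points and add little to your table.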